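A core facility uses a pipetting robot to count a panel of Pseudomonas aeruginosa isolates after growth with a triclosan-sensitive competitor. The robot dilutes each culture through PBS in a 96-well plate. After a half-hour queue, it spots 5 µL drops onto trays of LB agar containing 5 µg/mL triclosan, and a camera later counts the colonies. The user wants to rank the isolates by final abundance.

**1. Why does the usual conversion of spot counts to CFU/mL mislead here?**
It assumes full recovery, but waiting in PBS can leave viable cells unable to grow on LB-triclosan.

**2. Could one calibration factor repair the ranking?**
No. Losses differ among strains and seem to change with the density of each spot.

**3. What should the facility change?**
It should use cool LB broth for all dilutions and spot promptly, or switch to triclosan-free Vogel–Bonner minimal agar that it has confirmed suppresses the competitor. Queued pure cultures should then give matching counts on selective and plain LB trays.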